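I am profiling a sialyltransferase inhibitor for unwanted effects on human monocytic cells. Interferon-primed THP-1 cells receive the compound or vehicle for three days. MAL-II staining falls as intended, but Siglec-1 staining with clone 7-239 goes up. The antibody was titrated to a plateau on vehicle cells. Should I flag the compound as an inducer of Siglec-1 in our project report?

Hold that flag until you have stained with 7D2. Your compound depletes the surface sialic acids that can conceal Siglec-1 from 7-239. Neither nanomolar binding nor a titration plateau guarantees that you counted everything on vehicle cells. Clone 7D2, though also a blocking antibody, is far less sensitive to this concealment.

Titrate the clones individually on both cultures and keep them in different tubes. From background-corrected medians, calculate R = inhibitor / vehicle, then R(7-239) / R(7D2). A quotient reproducibly above one with little movement in 7D2 points to better access to a similar amount of receptor.

Three days also allows real induction. If both signals increase substantially, follow up by biotinylating surface proteins and immunoblotting for Siglec-1.

The clone difference comes from neuraminidase treatment of a single overexpressing line, so check it in THP-1. Give vehicle cells buffer or 0.4 U/ml Clostridium perfringens neuraminidase for one hour at 37 °C. If they are masked, expect lower MAL-II, higher 7-239 and nearly unchanged 7D2.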